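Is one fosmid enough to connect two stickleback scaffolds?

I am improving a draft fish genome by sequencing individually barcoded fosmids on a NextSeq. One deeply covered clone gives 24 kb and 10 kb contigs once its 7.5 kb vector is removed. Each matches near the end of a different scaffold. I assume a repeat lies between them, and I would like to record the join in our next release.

Establish the fosmid's complete structure before joining anything. Grow a restreaked colony, generate long reads and assemble without masking vector. For every backbone, look for individual reads covering its full length plus unique fish sequence on each side.

The reason is that two fragments, even from different chromosomes, can be ligated into one circle with a vector copy at each boundary. A short-read assembler folds those copies together, so after vector removal the result resembles your proposed repeat gap. Having 34 kb of fish DNA does not help you choose. The alternatives total 41.5 and 49 kb, and packaging tolerates approximately 38 to 52 kb.

Check the assembly by digestion at a site found once in the vector and absent from the fish DNA. A conventional clone yields a single fragment, whereas the double arrangement yields two. Their sizes should account for the entire circle.

Record the join if reads or a sequenced amplicon bridge the contigs without vector. Otherwise, leave the scaffolds separate. Each contig remains usable for local gene order.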